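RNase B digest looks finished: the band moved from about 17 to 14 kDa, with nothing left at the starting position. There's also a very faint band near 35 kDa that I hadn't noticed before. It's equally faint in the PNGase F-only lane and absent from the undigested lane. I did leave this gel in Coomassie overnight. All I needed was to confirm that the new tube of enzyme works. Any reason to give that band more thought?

No, that band is almost certainly PNGase F itself, which runs at about 35 kDa. It is equally faint in the enzyme-only lane and absent where you added no enzyme, exactly as expected. The overnight stain probably just made it easier to see.

The complete shift of RNase B from 17 to 14 kDa shows that the new tube works, so go ahead and use it.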